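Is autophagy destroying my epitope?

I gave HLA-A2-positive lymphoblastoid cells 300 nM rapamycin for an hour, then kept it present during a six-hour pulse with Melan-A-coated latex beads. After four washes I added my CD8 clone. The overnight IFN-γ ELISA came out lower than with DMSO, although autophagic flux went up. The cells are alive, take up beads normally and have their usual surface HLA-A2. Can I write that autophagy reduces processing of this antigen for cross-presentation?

You can't yet. A drop is what I'd plan for. Rapamycin-treated B-cell lines can elicit less IFN-γ even with peptide needing no processing, despite increased autophagy, washing and normal checks like yours. Evidence is sparse, so test your line.

Repeat with minimal peptide alongside beads, both titrated to similar, subsaturating responses, since excess peptide masks suppression. Calculate D = ln(bead drug/DMSO ratio) − ln(peptide drug/DMSO ratio), and test it across independent experiments. Equal proportional falls suggest general suppression. Assuming that affects both arms alike, invoke processing only for a nonzero D unexplained by uptake.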